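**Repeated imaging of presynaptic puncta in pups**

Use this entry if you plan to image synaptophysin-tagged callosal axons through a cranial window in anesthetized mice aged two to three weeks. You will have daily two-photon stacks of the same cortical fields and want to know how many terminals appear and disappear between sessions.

1. Record 30-minute movies at your youngest and oldest ages, because some puncta, even large ones, move, split or merge within minutes.
2. Match the first and last stacks by position and inspect the mismatches, since relocation can mimic a loss plus a gain.
3. Fix registration or detection if neighbors shift together or flicker, as these faults also create mismatches.
4. Match across days only if false turnover stays negligible over several hours too, because movement is intermittent.
5. Otherwise, follow individuals only in movies, and report daily stacks as net change in count/volume.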